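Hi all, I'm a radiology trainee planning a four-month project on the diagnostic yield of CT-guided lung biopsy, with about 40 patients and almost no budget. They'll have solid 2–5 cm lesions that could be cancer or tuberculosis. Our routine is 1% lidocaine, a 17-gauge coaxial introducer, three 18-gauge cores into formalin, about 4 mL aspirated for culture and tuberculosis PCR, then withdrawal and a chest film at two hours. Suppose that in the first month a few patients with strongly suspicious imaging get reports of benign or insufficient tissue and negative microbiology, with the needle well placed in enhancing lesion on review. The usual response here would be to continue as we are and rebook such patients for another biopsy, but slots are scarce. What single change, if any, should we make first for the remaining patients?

With the needle in enhancing lesion, better targeting or PET guidance has little obvious room to help. Some of these lesions may truly be benign, but insufficient tissue doesn't establish that. Lidocaine can inhibit organisms, yet it mostly stays in the chest wall and would not explain failed histology. On-site cytology would be useful, but needs staff you probably can't fund. A fourth core adds only a third more tissue from much the same place, with another cut.

So consider what you already remove. Assuming each core is about 0.8 mm wide and 20 mm long, the three total roughly 30 microliters. Your aspirate is 4,000 microliters, and none of it reaches a pathologist. From a solid lesion it will be mostly blood, but 1 mL would need to contain only 1% lesional material to equal a core. I don't know that it does, although suction in freshly cut tumor can plausibly collect cells and fragments. Those lack some architecture and come from the same region, so they won't rescue every miss, but they can establish malignancy when cores show only fibrosis or inflammation.

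The competing cost is to microbiology. Giving up a quarter of the aspirate could lose a borderline tuberculosis result, but 3 mL is typically enough for both tests. Moving a core into saline might improve tuberculosis detection, but would take a third of the histology from patients whose tissue is already sometimes insufficient.

I would therefore let about 1 mL of the existing aspirate clot, fix it in formalin and submit it as a separately reported cell block, sending the rest fresh to microbiology. That costs one extra block and no extra pass. I'm moderately confident it is the best first change, though 40 patients will only roughly measure the gain. Suspicious cases that remain unexplained still need repeat biopsy.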